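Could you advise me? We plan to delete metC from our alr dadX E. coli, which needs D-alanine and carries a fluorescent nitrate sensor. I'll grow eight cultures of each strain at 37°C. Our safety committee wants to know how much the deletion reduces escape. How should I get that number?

You'll be counting colonies, which requires escapees to survive as well as arise. A signal that depends on a second process misses positives wherever that process falters. Small RNA sequencing can similarly overlook infected plants, possibly because their defences chop too little viral RNA into detectable pieces.

Your second process is keeping the wall intact. Weak-walled escapees probably burst on LB, so you could credit the deletion with removing escape that has merely become invisible.

Expect roughly tenfold more escapees on osmoprotective medium, where the deletion's clear advantage on LB may disappear. Plate the same washed cultures on LB and on brain-heart infusion agar with 100 g/L sucrose and 5 mM magnesium sulfate. Count until numbers plateau, and divide by viable counts on plates with 200 µg/mL D-alanine. Give the committee the between-strain ratio and confidence interval for each medium.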